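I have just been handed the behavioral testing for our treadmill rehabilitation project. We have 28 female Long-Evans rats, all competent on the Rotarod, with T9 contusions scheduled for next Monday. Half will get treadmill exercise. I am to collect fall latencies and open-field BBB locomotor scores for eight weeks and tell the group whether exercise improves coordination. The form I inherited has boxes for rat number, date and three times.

What will I write when a rat just slides off my hand and drops? This form forces a zero, whether she cannot hold on or will not. Passing training is no protection. Perhaps a third to a half may stop trying after injury, although that estimate is thinly supported and I will need our own count.

Suppose real latencies have mean m and standard deviation s, and a fraction p refuse independently of ability. My mean becomes (1 − p)m and my variance becomes (1 − p)s² + p(1 − p)m². If half refuse, I lose half of any exercise effect. Nor can I discard zeros afterward, because some will belong to the worst-injured rats. I have to capture the distinction as it happens, so I will fix these rules before Monday.

1. An attempt means grasping with the forepaws and trying to stay on. A T9 lesion leaves that possible even with paralyzed hindlimbs.
2. I will stay blind to group, film everything, and record grasp and effort before time.
3. Trying without being able to support herself earns an inability code and 0 s. Trying and falling later earns the measured latency.
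4. After a jump, a passive release or no grasp, I will rest her, look for pain or illness, test her grip on a cage lid, and retry at most twice. Continued non-attempts get a refusal code and a blank time.
5. The new form needs grasp, hindlimb stepping, outcome, retries, latency, weight and weekly BBB score.
6. Session means will use all attempts, including inability zeros. A session with none is missing.
7. I will show refusals by group and week, then say whether scoring them as zeros changes the answer, since reluctant rats may also be weaker.

My criterion is only reasoned, so I want a second blinded rater on the videos. I will review zeros from rats taking weight-supported steps and compare late declines with weight gain. I should also ask whether 28 rats allows for refusals. Until we know participation is good, BBB stays primary.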